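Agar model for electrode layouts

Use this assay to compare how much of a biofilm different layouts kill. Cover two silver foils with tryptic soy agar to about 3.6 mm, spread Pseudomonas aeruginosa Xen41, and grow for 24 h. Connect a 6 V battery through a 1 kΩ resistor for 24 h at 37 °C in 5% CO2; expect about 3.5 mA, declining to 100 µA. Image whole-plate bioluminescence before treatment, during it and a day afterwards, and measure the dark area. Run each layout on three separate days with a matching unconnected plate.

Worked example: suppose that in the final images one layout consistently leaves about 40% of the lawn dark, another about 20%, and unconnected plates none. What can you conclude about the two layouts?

Xen41 needs oxygen and active metabolism to emit light, so cells can go dark under current without dying. This is why the final image is the one to score. By then the current, already down to about 3% of its starting value, has been off for a day. That is ample time on nutrient agar at 37 °C for briefly stressed cells to light up again. The unconnected plates stay bright, so ageing or drying of the lawn does not explain the darkness. Lasting dark area is therefore a reasonable measure of the killed zone, and it is read the same way for both layouts.

The first layout kills roughly twice as much of the lawn as the second under these conditions, about 40% against 20%, and the agreement across three days supports that ranking. These figures describe area covered. If you also need a log reduction, or want to call the dark zones sterile, take viable counts from them. For coverage, choose the first layout.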